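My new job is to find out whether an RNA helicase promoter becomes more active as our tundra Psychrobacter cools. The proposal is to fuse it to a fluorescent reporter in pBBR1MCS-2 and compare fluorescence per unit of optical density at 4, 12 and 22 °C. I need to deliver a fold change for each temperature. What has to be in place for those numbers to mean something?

Reporter fluorescence comes from cells that received the construct, while optical density counts every cell. I therefore need a plasmid that establishes and stays, or differences in carriage could resemble regulation.

I can't take that from the vector's reputation. It works in D2, but labs' experiences conflict, and some Psychrobacter strains fail to establish it, if the anecdotes hold.

Before making the fusion, I'll mate empty pBBR1MCS-2 into our strain, alongside the native-replicon shuttle pPS-BR if I can borrow it. That takes about six days. I want clean no-donor and no-recipient plates and plasmid recovered from confirmed Psychrobacter. I can't assume either vector is stable, so I'll replica plate after unselected growth and keep kanamycin in the assays at every temperature.

Why might the plain vector fail? My best guess is that its replicon doesn't operate in some hosts, though I can't exclude transfer, restriction or selection.

If both fail, I'll check those three, starting with transfer into a permissive host. If only pPS-BR works, the reporter goes there. If pBBR1MCS-2 works, I'll build it as proposed.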